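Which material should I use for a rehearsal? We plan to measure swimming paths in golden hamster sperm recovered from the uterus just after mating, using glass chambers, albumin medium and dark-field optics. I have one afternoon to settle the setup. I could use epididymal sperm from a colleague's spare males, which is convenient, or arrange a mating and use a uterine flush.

Best answer: Your two materials differ in what has touched the cells. A rehearsal only exposes faults that its sample can suffer, and cells with different surfaces may differ greatly in how they grip a chamber. Epididymal sperm could glide beautifully, leaving you to collect real data from tethered cells whose paths look short and crooked.

I can only suspect this in hamsters. With mice, albumin keeps most epididymal sperm free, but about three quarters of fresh ejaculated sperm attach to glass head first, probably owing to gland secretions. So arrange the mating. Put half of the fresh flush on plain glass, and half between a slide and coverslip filmed with 0.5–1% agarose, dried and rehydrated. Look for stationary heads with working tails, including brief stops. Adopt a surface only if about nine in ten motile sperm stay free and beat normally.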